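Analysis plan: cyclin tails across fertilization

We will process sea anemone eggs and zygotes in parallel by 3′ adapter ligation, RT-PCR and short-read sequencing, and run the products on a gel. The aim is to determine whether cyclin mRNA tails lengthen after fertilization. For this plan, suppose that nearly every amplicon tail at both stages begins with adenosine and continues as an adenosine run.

Amplicons and gels agree on the direction of tail length changes in these messages. Confirmation by a different library method becomes necessary when interpreting non-A bases, especially abundant uridine at the tail's start, which this workflow most likely exaggerates. Here the tails begin with adenosine, leaving no uridine excess to investigate. We will therefore merge reads, verify the UTR boundary against the genome and count the bases between it and the adapter. We will compare stages, check the trend on the gel and report its direction without preparing further libraries.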